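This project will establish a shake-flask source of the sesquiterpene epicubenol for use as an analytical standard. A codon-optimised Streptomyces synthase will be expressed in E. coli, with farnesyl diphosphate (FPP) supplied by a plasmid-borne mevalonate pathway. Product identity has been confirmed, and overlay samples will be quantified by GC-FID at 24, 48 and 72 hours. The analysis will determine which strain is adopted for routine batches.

The primary contrast will be T7 against trc on the high-copy synthase plasmid, because trc can leave even an optimised gene underexpressed, allowing FPP to accumulate and inhibit mevalonate kinase. T7 is the default candidate. Both arms will share one DE3 host and one moderately expressed p15A lacUV5 pathway, and the contrast will precede any medium optimisation. Titre will be overlay concentration multiplied by evaporation-corrected overlay volume, divided by aqueous volume. Gains may range from marginal to about threefold and are sparsely documented, so adoption will rest on the measured 72-hour ratio.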